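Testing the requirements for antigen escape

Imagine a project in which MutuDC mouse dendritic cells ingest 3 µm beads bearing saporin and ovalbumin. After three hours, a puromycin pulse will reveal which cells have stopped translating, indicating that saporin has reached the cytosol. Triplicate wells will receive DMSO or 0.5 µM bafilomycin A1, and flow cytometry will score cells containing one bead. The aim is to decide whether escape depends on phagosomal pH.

An inhibitor tests a requirement only as far as it removes it. At this dose, MutuDC phagosomes still brighten the acid-sensitive dye pHrodo slightly, and saporin still escapes. Ammonium chloride, by contrast, abolishes measured escape. Because laboratories disagree in their findings, include both drugs and measure acidification in the cells at hand.

Follow pHrodo beads for all three hours against ionophore-clamped standards at neutral pH and about 6.5, which must be distinguishable. Fluorescence above neutral, beyond replicate scatter, shows continuing acidification. Begin with the minimum ammonium chloride that flattens this signal, and verify cargo release and reporter function. Also titrate saporin from 1 to 0 mg/mL, with BSA maintaining 1 mg/mL total protein, since halving the cargo may barely change the response.

Mild acidity may trigger escape, but this is unproven. Ammonium chloride might instead affect swelling, trafficking or release.

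When escape persists at verified neutral pH, declare acidification dispensable within the assay's sensitivity. When a mild drop accompanies it, conclude only that strong acidification is unnecessary.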